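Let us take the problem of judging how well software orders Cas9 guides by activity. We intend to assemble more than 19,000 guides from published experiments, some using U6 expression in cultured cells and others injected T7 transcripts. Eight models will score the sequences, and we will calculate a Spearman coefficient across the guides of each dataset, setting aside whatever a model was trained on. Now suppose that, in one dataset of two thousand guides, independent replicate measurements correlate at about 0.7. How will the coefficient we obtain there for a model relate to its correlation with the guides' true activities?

We should expect our coefficient to understate the correlation with true activity, coming out at roughly 84% of it if we compare the model with a single replicate. The reason is that measurement noise shuffles the ranks in a way that no model can predict. Each replicate contains its own independent error, so their correlation of 0.7 reflects two doses of noise, whereas a comparison between model and measurement contains only one. The attenuation factor is therefore the square root of 0.7, a relation that holds approximately for rank correlations. An observed 0.40 would imply about 0.48, and even a perfect model would reach only about 0.84. If we use the mean of two replicates, reliability rises to about 0.82 and the factor to about 0.91.

With two thousand guides, our sampling error is only around 0.02, but a large sample does nothing to remove the attenuation. Here true activity means the reproducible activity in that particular assay. Since all eight models face roughly the same factor, we can still compare them fairly within the dataset.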